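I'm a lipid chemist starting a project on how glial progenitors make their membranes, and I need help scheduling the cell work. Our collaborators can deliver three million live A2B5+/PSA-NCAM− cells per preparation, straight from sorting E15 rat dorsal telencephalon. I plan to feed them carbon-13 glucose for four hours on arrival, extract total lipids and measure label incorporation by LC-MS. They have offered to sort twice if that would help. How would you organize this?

Grow each delivery for about seven days in defined bFGF medium, with two passages, before adding any label. Around 80% of the arriving cells will be postmitotic neurons, so a same-day extract would contain largely neuronal lipids. Decline the second sort, because those neurons meet both sorting criteria. Culture separates them because they cling less well than progenitors and tend to die in this medium.

On arrival, have a small sample stained for the neuronal marker βIII-tubulin. The negative proportion times your cell count estimates the starting stock, probably around 600,000 progenitors. Put the rest in fibronectin/laminin-coated dishes at 37°C, in serum-free DMEM/F12 plus N2-type supplements and bFGF at 10 ng/mL.

During the week, replate twice and pour off unattached cells. Heavy early losses are expected. Don't try to rescue them with serum, which drives astrocyte formation, or by switching to PDGF-AA, which keeps neurons alive while progenitors disappear.

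Around day seven, repeat the stain on a companion dish. A count of zero in 300 supports less than about 1% contamination at 95% confidence. Consider one more passage if neurons remain. Ask your collaborators to confirm that A2B5, nestin and Sox2 are present and that Olig2, PDGFRα, NG2, O4, CD44 and GFAP are absent.

The procedure has had little independent validation, and markers cannot rule out stem cells, so also request three six-day differentiations:

- Cells given 2% fetal bovine serum should become GFAP+ astrocytes.
- Cells given 1 ng/mL PDGF-AA plus T3 and T4, each at about 45–50 nM, should produce GalC+ oligodendrocytes.
- Cells given 10 ng/mL NT-3 plus 100 nM retinoic acid should make no neurons, whereas unsorted controls should.

Once the neuron check is clear, label the undifferentiated dishes, rinse and extract, holding culture time and passage number constant between deliveries. Your measurements will apply to culture-expanded progenitors, whose lipid metabolism may differ from that of cells in the embryo.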